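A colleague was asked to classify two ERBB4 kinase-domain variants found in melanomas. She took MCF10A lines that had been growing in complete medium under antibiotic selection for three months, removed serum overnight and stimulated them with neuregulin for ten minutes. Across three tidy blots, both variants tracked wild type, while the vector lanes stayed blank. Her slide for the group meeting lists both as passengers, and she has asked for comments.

**Review.** The slide should say "undetermined". The main weakness is the treatment before lysis: acute stimulation can leave a real ERBB4 driver indistinguishable from wild type, however often it is repeated. She needs lysates from cells that have lived under growth-assay conditions.

She should return to early frozen stocks and verify expression, since wild-type ERBB4 can fade over months in EGF despite selection. She should also add an S303F line as a positive control.

The day after sparse plating, she should wash the cells into EGF-free medium that still contains 10% serum and the remaining supplements. Half the wells receive 50 ng/mL neuregulin-1β continuously, and all are fed together for eight days. She can then compare each variant's phospho/total ERBB4 ratio with that of identically treated wild type, recording total receptor and parallel growth.

A repeatable excess would justify "activating". Eight days is a working choice based on few variants, so S303F must rise above wild type for a negative to count. Even then, she should try IL3-deprived Ba/F3 cells before dismissing either variant.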